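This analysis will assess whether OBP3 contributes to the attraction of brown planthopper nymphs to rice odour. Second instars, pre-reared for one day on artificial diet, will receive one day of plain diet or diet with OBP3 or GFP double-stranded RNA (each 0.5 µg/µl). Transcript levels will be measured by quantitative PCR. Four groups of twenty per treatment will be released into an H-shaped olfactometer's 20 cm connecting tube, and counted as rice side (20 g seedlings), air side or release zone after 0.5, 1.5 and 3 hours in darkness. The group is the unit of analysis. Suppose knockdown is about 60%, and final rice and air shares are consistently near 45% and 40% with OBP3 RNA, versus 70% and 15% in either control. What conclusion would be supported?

My first question is whether the knockdown nymphs are simply too weak to reach the rice. Weakness would have to explain a 25-point fall on the rice side, and should leave more nymphs in the release zone. Yet 15% remain there in every treatment, and the air share rises from 15% to 40%. They move out just as often, but rice's share of those choosing falls from about 82% to 53%. The GFP control also matches plain diet, which argues against a general burden from double-stranded RNA.

Next I ask what else differs between the arms. Seedlings add humidity and, in darkness, carbon dioxide. Those cues are the same for all treatments, but would fail to cancel if knockdown altered the response to them. They would have to account for most of the attraction and also depend on OBP3, which seems less likely than an odorant binding protein affecting responses to plant volatiles.

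Finally, the two RNAs differ in sequence, so GFP cannot control for silencing of a related gene. That generally needs near-identical stretches of about twenty bases. OBP genes are usually quite divergent, making this unlikely and easy to check by alignment.

I would conclude that OBP3 contributes to the nymphs' attraction to rice odour, since a 60% knockdown nearly removes the preference without reducing the proportion making a choice. The result does not identify the volatiles involved or show that OBP3 acts alone.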